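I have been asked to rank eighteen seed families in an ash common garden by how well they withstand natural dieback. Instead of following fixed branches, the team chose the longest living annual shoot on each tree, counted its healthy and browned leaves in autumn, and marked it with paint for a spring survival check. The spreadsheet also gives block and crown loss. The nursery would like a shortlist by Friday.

Choosing the longest live shoot will tend to select a leader on an intact tree and a collar sprout on a wrecked one. Strong sprouts can escape much of the leaf necrosis and winter death that ordinary shoots suffer, so a susceptible family could top my list simply by resprouting.

I will mark every shoot with more than 20 leaves and have the team check where the painted shoots attach. Because support for this effect is modest, I will plot both outcomes against leaf count and origin within blocks before fixing the cutoff.

Then I will estimate family effects from ordinary shoots, using binomial models that account for block, and summarise the vigorous class separately. Deaths from girdling below the annual growth will count as missing. A second fit with all shoots will reveal which families owe their rank to vigorous growth.

Crown loss goes beside every rank, since setting sprouts aside also removes some of the worst trees. Families left with too few ordinary shoots need rescoring on branch terminals. A clean sprout does not demonstrate lasting resistance.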